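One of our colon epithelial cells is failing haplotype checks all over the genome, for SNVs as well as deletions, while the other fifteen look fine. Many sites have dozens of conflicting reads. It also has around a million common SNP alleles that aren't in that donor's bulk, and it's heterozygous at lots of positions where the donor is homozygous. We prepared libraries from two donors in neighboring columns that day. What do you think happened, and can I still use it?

That cell almost certainly contains DNA from a second person, most likely the donor in the neighboring column. Amplification errors wouldn't recreate a million common SNP alleles, and neither would a doublet from the same donor.

Compare the unexpected alleles with the other donor's bulk, then look at sites where the two donors are opposite homozygotes. A mixture will show both donors' alleles, while a swap will show essentially only the neighbor's. If the neighbor doesn't match, check other samples on the run and consider operator DNA.

If it's a clean swap, relabel it and rerun against the correct bulk. If it's mixed, drop it, because the contaminant's private variants will pass as somatic. Leftover amplified DNA could give you a new library if it genotypes clean. Run VerifyBamID2 on both donors' remaining cells to catch subtler carryover.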